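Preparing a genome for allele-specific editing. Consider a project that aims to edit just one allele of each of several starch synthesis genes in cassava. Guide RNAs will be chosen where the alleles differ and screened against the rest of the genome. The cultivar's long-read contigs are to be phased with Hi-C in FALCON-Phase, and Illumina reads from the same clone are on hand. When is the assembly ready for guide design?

Begin by establishing that phasing has kept both alleles. Run Merqury with the Illumina reads before and after default phasing, comparing the summed length, completeness and missing heterozygous k-mers of primaries plus haplotigs. Choose unzip-style output, as pseudohaplotypes count shared sequence twice, and list unplaced haplotigs on their own. Tens of megabases can disappear, although how far this extends beyond a single cassava assembly is unknown. A guide may then seem specific merely because its other target is missing.

Where unique k-mers are lost with contig ends, alter coords2hp.py to include entire haplotigs and check that they reappear. The location and phase of restored ends still need validation, for example with spanning reads.

Why would a phasing program lose sequence? Its placement script truncates contigs where their alignments finish and discards the remainder. Why those ends fail to align is less clear, with structural differences, repeats, fragmented contigs and wrong pairings all possible.

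Design guides on the default assembly if its unique sequence is intact, and otherwise on the corrected one after recovery is confirmed.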